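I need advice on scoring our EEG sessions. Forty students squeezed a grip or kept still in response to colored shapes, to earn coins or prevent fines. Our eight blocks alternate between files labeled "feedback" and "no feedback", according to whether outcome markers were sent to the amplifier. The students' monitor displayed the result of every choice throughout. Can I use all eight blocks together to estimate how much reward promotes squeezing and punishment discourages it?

Yes, pool them. Measured Pavlovian bias can increase when participants stop seeing their outcomes, which would call for separate estimates. Your labels describe only what the amplifier received, and the students saw their results in every block.

Find each student's accuracy in the four conditions across the session. Then calculate (squeeze-to-earn − squeeze-to-prevent) + (still-to-prevent − still-to-earn), and report the group mean and confidence interval alongside those four accuracies. A positive score indicates the tendency you describe. The file labels need no term in your behavioral analysis.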